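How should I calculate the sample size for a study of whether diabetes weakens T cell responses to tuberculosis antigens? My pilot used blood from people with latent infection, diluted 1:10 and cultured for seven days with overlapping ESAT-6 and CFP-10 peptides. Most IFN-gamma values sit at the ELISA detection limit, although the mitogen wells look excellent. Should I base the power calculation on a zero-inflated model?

Normally you would take the pilot's mean and variance, but those zeros may reflect your antigen format. Peptide pools can fail in week-long whole blood, probably through degradation, and mitogen cannot reveal that. Repeat the pilot with low-endotoxin recombinant proteins at 5 µg/mL, then calculate power from the background-subtracted values. Reserve peptides for overnight assays or isolated mononuclear cells. Evidence is thin and not every lab sees this, so run both formats overnight and for seven days in a few infected donors. Overnight-only peptide responses would suggest your zeros are artifacts.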